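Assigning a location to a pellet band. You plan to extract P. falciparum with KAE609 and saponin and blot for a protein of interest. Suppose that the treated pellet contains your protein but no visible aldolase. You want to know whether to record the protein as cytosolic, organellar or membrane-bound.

Check the dose first. Even with aldolase gone, a cytosolic enzyme can linger at 100 nM KAE609 and clear completely at 1 µM, where organellar signals persist. Compare 0, 100 nM and 1 µM for 2 h, using synchronized trophozoites (about 30–34 h), normal-sodium medium and validated saponin. If treated pellets retain aldolase, recheck stage and saponin before escalating. Record a target that clears at 1 µM as showing cytosolic behavior. If it outlasts aldolase there, list it as possibly organellar or membrane-bound and image it with organelle markers.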